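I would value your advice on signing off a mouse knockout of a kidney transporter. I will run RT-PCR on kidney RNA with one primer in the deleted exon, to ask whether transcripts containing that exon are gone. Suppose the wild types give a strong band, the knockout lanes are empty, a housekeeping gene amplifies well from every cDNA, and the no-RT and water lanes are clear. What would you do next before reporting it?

I would report that result as it stands. Extra work is called for when a knockout still gives a band. That happens with mouse Rap1a, where transcribed retrocopies, spliced messages reinserted elsewhere in the genome, keep the primer sites and make a good knockout look unsuccessful. Such a band must be traced by sequencing or a diagnostic digest.

In the outcome you describe, the knockout lanes are empty. Copies can only add signal, so they cannot account for a blank, and you have no reason to search for them. The wild-type band shows that the primers work, while the housekeeping product shows that the knockout cDNA can be amplified.

Follow your ordinary plan. Use matched RNA inputs, amplify both genotypes with the same master mix and cycle number, and photograph samples and controls together at one exposure. If the lanes look as you suppose, state that transcript containing the deleted exon is undetectable in knockout kidney, and sign off the check.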